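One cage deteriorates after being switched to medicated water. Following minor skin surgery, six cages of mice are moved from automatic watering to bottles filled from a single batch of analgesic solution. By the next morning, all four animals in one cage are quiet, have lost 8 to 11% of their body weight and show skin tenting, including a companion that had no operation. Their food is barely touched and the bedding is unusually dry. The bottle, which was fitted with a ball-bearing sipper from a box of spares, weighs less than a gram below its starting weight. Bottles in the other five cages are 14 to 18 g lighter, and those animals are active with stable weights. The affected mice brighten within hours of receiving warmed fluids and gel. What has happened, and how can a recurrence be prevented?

The spare sipper almost certainly failed to deliver water, and the mice became dehydrated. The nearly unchanged bottle and dry bedding show that they drank almost nothing, and thirsty mice stop eating. The sick unoperated companion rules out surgery, while five healthy cages clear the solution.

A stuck ball is likeliest, followed by an airlock or a spout mounted out of reach. Refit the bottle as it was, check its height and tap the ball. If it stays dry, discard the sipper. If flow starts after a shake, suspect trapped air or an intermittently sticking ball, and replace it anyway.

Give these mice a tested bottle, continue gel and moist food, and weigh them twice daily until recovered, which should take a day or two. Tell the vet and record the incident. The operated mice also missed their analgesia, so assess pain and agree replacement cover, rehydrating before any NSAID to protect the kidneys. Any that remain quiet need prompt examination.

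In future, test the spares and confirm that every mounted sipper releases a drop when touched. Introduce bottles two or three days before surgery so that drinking is proven, and provide gel on the first night after switching. Weigh bottles the next morning, investigating immediately if any has lost less than half the usual amount.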